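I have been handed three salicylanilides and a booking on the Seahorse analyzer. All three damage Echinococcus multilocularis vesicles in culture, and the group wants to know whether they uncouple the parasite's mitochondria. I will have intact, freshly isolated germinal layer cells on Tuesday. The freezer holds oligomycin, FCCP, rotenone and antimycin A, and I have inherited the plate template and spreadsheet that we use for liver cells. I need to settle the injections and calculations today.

The spreadsheet needs attention first. It treats the oxygen consumption rate (OCR) left after rotenone plus antimycin A as non-mitochondrial and subtracts it. In liver cells, that is roughly a quarter of basal. Intact germinal layer cells may not respond to these inhibitors at all, even though FCCP raises their OCR and depolarizes their mitochondria. Subtracting would put respiration near zero and make any ratio divided by it unstable. Nor can I demand that the inhibitors abolish a candidate's effect.

This insensitivity rests on one laboratory's observation and is unexplained, so I will start by checking it.

1. I will attach about 100 µg of cell protein per well to adhesive-coated plates, in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
2. I will compare the inhibitor pair with vehicle, verifying the stocks on liver cells. If the parasite trace stays flat, I will drop both the injection and the subtraction. A clear lower plateau would justify keeping them.
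3. I will titrate FCCP from 0.05 to 1.6 µM, expecting a peak near 0.4–0.5 µM. Each candidate needs its own titration and may peak several times higher.
4. After baseline, I will inject oligomycin to 1.5 µM, then candidate, FCCP or matched DMSO in separate wells.
5. From the readings flanking that last injection, I will calculate **(OCR after − OCR before) / OCR before**, checking that the denominator is well above cell-free background.
6. I will include both controls on every plate, run at least three independent experiments and report concentrations with responses.
7. For confirmation, I will treat cells for one hour with candidate, FCCP or DMSO, starting at 10 µM compound. After 30 minutes in 0.1 µM TMRE, a membrane potential dye, I will wash, image about 30 aggregates per condition and divide each one's integrated fluorescence by its area.

Higher OCR together with dimmer TMRE will support uncoupling.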